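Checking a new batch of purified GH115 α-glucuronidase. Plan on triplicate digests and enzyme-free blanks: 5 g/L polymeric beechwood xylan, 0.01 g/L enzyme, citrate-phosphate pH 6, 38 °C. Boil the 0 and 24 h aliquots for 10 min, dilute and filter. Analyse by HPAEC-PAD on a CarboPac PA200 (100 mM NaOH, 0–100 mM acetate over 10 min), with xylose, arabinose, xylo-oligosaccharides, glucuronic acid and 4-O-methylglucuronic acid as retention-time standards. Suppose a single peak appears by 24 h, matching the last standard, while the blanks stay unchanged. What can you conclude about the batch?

Following the enzyme into the tube, I see it meeting mild conditions, pH 6 and 38 °C, and a xylan carrying roughly 2 mM of 4-O-methylglucuronic acid side groups. GH115 enzymes can remove these from the intact polymer, so it needs no xylanase to prepare its substrate. It might lose activity overnight, but any sugar already released remains, so that would affect the yield without undermining the evidence of activity.

Could boiling create the peak instead? The glucuronosyl linkage is resistant to hydrolysis, and ten minutes at pH 6 should barely touch it. The blanks receive the same heating and remain unchanged, while the zero-time aliquot covers anything introduced with the enzyme. The freed sugar should largely survive both boiling and its few minutes in alkaline eluent.

I also wonder whether a contaminating xylanase could go unseen. A few cuts would leave long or acidic fragments that this mild gradient might not elute. However, appreciable activity over 24 hours should produce xylose or short neutral oligosaccharides, and none appear, so only traces remain plausible.

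I would conclude that the batch contains active α-glucuronidase that releases 4-O-methylglucuronic acid from polymeric beechwood xylan, with no detectable xylanase or β-xylosidase activity under these conditions. It passes this qualitative check. Comparing its specific activity with an earlier batch would require early time points and a quantitative calibration.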